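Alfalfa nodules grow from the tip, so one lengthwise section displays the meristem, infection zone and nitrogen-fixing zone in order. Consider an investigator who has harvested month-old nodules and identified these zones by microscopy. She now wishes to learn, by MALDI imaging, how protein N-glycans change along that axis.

Glycans appear in such images only if their proteins remain in place and accessible to the releasing enzyme. Fresh-frozen plant sections may therefore yield none. Fix nodules in 10% formalin for 24 hours and embed them in paraffin. Steam dewaxed, rehydrated sections in citraconic buffer near pH 3 for 30 minutes, then dry them without a water exchange, preserving the acidity PNGase H+ requires. Because evidence is limited and mixed across laboratories, confirm that a trial section shows xylosylated and core-fucosylated glycans before committing the harvest.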